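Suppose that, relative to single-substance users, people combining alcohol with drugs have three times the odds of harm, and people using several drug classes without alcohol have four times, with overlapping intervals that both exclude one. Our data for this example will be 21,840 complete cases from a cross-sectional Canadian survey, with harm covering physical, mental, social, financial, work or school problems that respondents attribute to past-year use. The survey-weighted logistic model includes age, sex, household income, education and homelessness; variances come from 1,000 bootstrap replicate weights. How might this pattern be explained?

A body responds to the doses present at a given moment. When alcohol arrives alongside a sedative or opioid, coordination, judgement and breathing can be depressed together within minutes. A stimulant can mask sleepiness and prolong drinking, with lost sleep and missed work following. Several drugs without alcohol can interact in similar ways. Months later the intoxication has passed, but the survey asks about its remembered consequences, which is appropriate.

However, someone who drank in March and took a drug in October may count as combining substances without ever experiencing an interaction. The single-substance group in Canada is also probably dominated by people who only drink, many lightly. Multiple-substance users are likely to be intoxicated more often and to encounter riskier drugs. These differences could account for much of a threefold or fourfold odds ratio, so the pattern does not require pharmacological synergy.

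Poor health might also come first, with pain or depression prompting both wider use and more reported harm. To explain the whole association, it would need to be several times more common among multiple-substance users and also multiply harm severalfold, beyond the social factors already included. Some inflation is plausible, but complete explanation is unlikely, particularly for problems attributed specifically to use. Moreover, health measured at the survey partly reflects that use and overlaps with the outcome, so adjusting for it could remove the very harm being studied. Its omission is reasonable.

The likeliest explanation is that using multiple substances marks heavier, more frequent exposure to more hazardous drugs, with interactions adding harm when use coincides. Both groups have higher adjusted odds of reported harm than single-substance users. The estimates of four and three do not establish that either pattern is worse, or that alcohol protects; ranking them requires a direct contrast using the bootstrap weights.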